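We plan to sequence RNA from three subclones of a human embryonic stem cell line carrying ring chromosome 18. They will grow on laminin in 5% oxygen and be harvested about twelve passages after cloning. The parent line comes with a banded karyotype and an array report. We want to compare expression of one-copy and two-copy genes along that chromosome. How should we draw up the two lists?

Your records describe an ancestor of the cells you will sequence, and they concern a structure that may not be inherited intact. Copied circles can fuse or interlock and then break at division, which is probably why descendants of one ring can end up with different contents.

In iPSCs, large segments can disappear even when the donor cells are stable and every metaphase shows a ring. For embryonic stem cells I can only suspect the same. If it happens, the parent's report would put newly deleted genes on your two-copy list, blurring the contrast and suggesting compensation where there is none.

Build the lists from copy number measured in each subclone at the passage you sequence. Split each harvest for DNA and RNA, run a copy-number array with SNP probes, and compare it with the parent's. Convert each segment's log2 ratio L to copies with C = 2 × 2^L, calibrating against regions of known dosage. List a gene as one-copy or two-copy only if its segment fits within noise. Mark gains separately, and exclude intermediate values or model them continuously.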